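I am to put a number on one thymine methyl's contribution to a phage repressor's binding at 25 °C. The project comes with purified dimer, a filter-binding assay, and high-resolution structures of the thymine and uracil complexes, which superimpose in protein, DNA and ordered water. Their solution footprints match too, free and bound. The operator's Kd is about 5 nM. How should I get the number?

I would ordinarily delete the group and take the difference in binding energy. That makes me pause, because a difference understates a contribution whenever something new replaces what was lost. With uracil, a repressor can apparently distort the DNA and win back energy, leaving a recognised methyl looking worthless.

For that to happen, though, the two complexes must differ by more than the methyl. Mine have the same contacts and DNA shape, and the footprints give no hint that the crystals conceal a change in solution. The assumption behind the simple subtraction has already been checked.

So I'll use uracil. I'll titrate both duplexes side by side in triplicate, keeping DNA well below Kd, and report 0.59 × ln[Kd(U)/Kd(T)] kcal/mol with its error.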